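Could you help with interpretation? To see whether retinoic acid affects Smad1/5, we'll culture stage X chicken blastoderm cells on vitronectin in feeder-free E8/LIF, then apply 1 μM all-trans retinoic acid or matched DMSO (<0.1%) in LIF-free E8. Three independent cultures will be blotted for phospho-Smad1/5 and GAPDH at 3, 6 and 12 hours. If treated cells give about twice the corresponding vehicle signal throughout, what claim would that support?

It would support the claim that 1 μM retinoic acid raises the level of phosphorylated Smad1/5 about twofold over vehicle in cultured chicken blastoderm cells, with the difference present by 3 hours and still there at 12. Assuming the usual antibody against the activating C-terminal sites, that is evidence of increased Smad1/5 signalling. The three cultures should agree reasonably well, with bands quantified in the linear range.

The comparison works because each treated sample has its own time-matched vehicle control. Withdrawing LIF could itself shift signalling as the cells begin to differentiate, and fresh E8 supplies FGF2 and TGF-β, which can influence Smad activity. However, both groups get the same medium change, matrix and DMSO, so these cannot by themselves create a difference between them. They simply define the conditions under which retinoic acid has its effect.

Normalizing to GAPDH tells you how much phospho-Smad1/5 is present for a given amount of cell material. A doubling could reflect phosphorylation of a larger fraction of the protein, more Smad1/5 protein overall, or both. In each case the cells contain more of the active form, so the claim holds. You would need a total Smad1/5 blot only to say that the phosphorylated fraction increased. For GAPDH to produce the result artificially, this abundant, long-lived protein would have to halve within 3 hours, which is implausible.

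Three hours is enough time for retinoic acid receptors to induce a BMP ligand or another intermediate, so the route remains open. I would write: "Retinoic acid increased phospho-Smad1/5 levels approximately twofold relative to time-matched vehicle controls at 3, 6 and 12 hours in LIF-free E8."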